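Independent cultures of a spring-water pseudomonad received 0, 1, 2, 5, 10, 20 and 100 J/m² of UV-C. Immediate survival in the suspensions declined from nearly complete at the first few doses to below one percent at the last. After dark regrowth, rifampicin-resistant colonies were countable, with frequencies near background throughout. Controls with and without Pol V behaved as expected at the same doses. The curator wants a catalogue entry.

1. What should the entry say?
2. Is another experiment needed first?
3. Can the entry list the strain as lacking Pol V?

**Answer 1.** Record "UV-induced mutagenesis not detected at 1 to 100 J/m²", supported by the usual calculation. Divide resistant cells by viable cells for each sample, then divide the median at each dose by the median without UV. Confirm that there is no significant rise using a rank-based test corrected for multiple comparisons, and tabulate induction beside dose and survival.

**Answer 2.** No. A negative needs following up when it comes only from a high dose, where extensive killing may remove potential mutants and regrowth can cover up the loss. This isolate was also tested at low doses that left most cells alive, so that explanation does not apply. Killing at the upper end shows that UV reached the cells, and the controls show that the assay could register induction. The curator can accept the result.

**Answer 3.** No. The entry describes how the strain behaved under these conditions. A gene can be present without producing a detectable response, so a statement about Pol V would require genetic evidence.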